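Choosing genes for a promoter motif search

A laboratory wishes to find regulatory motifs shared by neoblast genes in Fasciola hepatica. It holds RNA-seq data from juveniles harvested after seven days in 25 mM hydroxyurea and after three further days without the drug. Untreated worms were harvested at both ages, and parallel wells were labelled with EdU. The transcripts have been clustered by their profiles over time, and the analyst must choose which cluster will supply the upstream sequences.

Start with the cluster that falls and stays low alongside the neoblast markers. The cluster that dips and rebounds looks attractive, but this exposure cannot be assumed to be reversible. Three days after washout, body growth has resumed while EdU-positive nuclei remain at roughly a seventh of the control number. A search of rebounding genes could therefore return motifs for growth or drug stress.

For each gene, calculate treated expression divided by age-matched untreated expression on days 7 and 10. Do the same for EdU counts, nanos and argonaute. If labelling and markers remain depressed, select genes that follow the markers on both days. Let the markers set the expected decrease, because mRNA need not scale with nuclear counts. Check that these genes also fall in serum-deprived worms, and confirm several by in situ co-localisation before searching their promoters.

Evidence for the lack of recovery is limited, and the transcript pattern is inferred from cell counts. Inspect the parallel wells first, and make rebound a selection criterion only if proliferation has returned.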